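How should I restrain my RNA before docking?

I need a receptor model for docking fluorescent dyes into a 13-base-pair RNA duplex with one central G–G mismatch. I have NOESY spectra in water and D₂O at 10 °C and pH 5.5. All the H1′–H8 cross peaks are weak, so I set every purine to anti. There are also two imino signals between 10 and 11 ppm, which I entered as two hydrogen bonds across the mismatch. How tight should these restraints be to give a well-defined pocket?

Remove those mismatch restraints first, because they could build a pocket that your RNA never forms. Your data also fit a Hoogsteen pair swapping between syn–anti and anti–syn.

NOE intensity scales as r⁻⁶, so a static syn guanine (H1′–H8 distance 2.5 Å) should give about ten times the signal of an anti one (3.7 Å). Swapping can broaden that signal until both look anti. Counting iminos does not count bonds either, since an exposed imino can survive in a cold, acidic sample.

1. Draft the pair with the anti guanine's imino bonded to the syn guanine's O6, and its amino group bonded to N7. Leave the syn imino exposed.
2. Inspect your spectra for broad aromatic and NOESY peaks and extra neighboring iminos. Take no distances from broadened peaks. With symmetric flanks, your two iminos represent the syn and anti states, each shared by both residues. Asymmetric flanks may favor one orientation.
3. Order the duplex with one mismatch guanine replaced by N1-methylguanosine. This is the decisive experiment, because the methyl blocks imino donation but fits in the syn position, trapping one orientation. Another option is 8-bromoguanosine, which favors syn.
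4. Run an aromatic carbon–proton HSQC. Look for a C8 roughly 4 ppm downfield of helical anti values, then confirm with an H1′–H8 NOE approaching cytosine H5–H6 intensity. An unshifted C1′ does not rule out syn in RNA.
5. Overlay the imino spectra. Methylation should remove the syn imino and barely move the others. Widespread changes mean you may have imposed a new structure.
6. Calculate each orientation separately, allowing trans α and γ torsions and a C3′-endo sugar on the syn residue. Do not impose the short C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

The trapping evidence comes from only a few short duplexes near pH 5.4, so let your own checks decide. If they pass, dock against both orientations.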